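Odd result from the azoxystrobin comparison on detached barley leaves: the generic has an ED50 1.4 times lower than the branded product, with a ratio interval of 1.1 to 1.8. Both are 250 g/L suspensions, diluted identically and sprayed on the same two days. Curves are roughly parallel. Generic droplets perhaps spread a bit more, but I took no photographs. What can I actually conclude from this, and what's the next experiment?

The generic was modestly more potent per amount of product in this assay, provided the interval reflects independent replicates rather than leaves sharing one dilution. That doesn't establish better field performance. My best bet is that its wetters improve coverage or uptake, followed by higher active content or finer particles. Actual content can differ from the label, so identical dilutions may not give identical doses.

Repeat on three days with fresh dilutions from well-shaken bottles, scoring blind:

- Run both curves with and without a nonionic wetter, such as 0.05% Tween 20, including a wetter-only control. Convergence points to wetting.
- Photograph 2 µL droplets beside a scale to compare spread.
- Check both bottles and their dilutions by HPLC, and recalculate the ED50s from measured concentrations. Failing that, request batch certificates of analysis and report doses as nominal.

If the gap persists at equal content, suspect particle size or uptake, and test second batches before generalising.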